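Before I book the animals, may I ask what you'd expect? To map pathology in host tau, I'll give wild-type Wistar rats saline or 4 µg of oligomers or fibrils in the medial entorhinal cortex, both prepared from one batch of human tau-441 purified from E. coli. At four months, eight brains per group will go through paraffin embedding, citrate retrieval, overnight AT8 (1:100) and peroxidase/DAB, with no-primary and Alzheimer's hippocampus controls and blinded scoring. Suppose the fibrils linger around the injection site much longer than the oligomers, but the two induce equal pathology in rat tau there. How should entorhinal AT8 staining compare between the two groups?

The comparison turns on whether lingering fibrils contribute to the stain. AT8 recognizes both human and rat tau, but requires phosphorylation around Ser202 and Thr205. Tau-441 made in ordinary E. coli lacks these phosphates, and neither aggregation nor citrate retrieval supplies them. The injected material is therefore essentially invisible to AT8, however much remains.

Host kinases could in principle phosphorylate some of it afterwards. To skew the comparison, enough would have to acquire and retain the epitope at four months to rival the induced rat pathology. Most persisting material is likely to be extracellular or within endosomes and lysosomes, away from the relevant cytosolic kinases. The epitope also lies outside the protected fibril core, in a region readily trimmed by proteases. A small contribution from seeds reaching the cytosol is possible, but it is unlikely to compete with aggregates continually supplied with rat tau.

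Persistent fibrils might also prolong local inflammation, leaving more brown signal from endogenous peroxidase, blood pigment or rat immunoglobulin recognized by the anti-mouse secondary. This should be largely confined to the track and distinguishable from stained neuronal bodies and neurites. No-primary sections through the injection site in each group will reveal it, while a peroxide block and a rat-adsorbed secondary will keep it low. The saline group covers phosphorylation caused by the surgery itself.

Entorhinal AT8 staining should thus be about equal in the oligomer and fibril groups, and above saline if the induced pathology is appreciable. Longer persistence of the fibrils should not make that group noticeably darker, and the planned stain is a reasonable map of host phospho-tau pathology. A human-specific tau antibody on adjacent sections could show the remaining inoculum separately, provided its epitope survives, but the comparison does not depend on it.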